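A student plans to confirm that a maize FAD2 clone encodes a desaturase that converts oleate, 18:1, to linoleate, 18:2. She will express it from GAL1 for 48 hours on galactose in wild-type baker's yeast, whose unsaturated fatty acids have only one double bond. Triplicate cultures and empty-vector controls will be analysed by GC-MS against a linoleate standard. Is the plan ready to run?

Background from the host is the usual worry, but this yeast makes no linoleate to confuse with the product.

A subtler question arises because a plant lipid enzyme is being judged under a single expression regime, which may reveal only part of its product range. Maize ketoacyl-CoA synthases with their accessory proteins stop at 28:0 on this schedule, yet complete another cycle to 30:0 when expressed from GPD on glucose for 72 hours. Why they do so is unknown.

That misreading requires a series of successively longer products, whose last visible member is taken for the enzyme's limit. The student has no such series. Her reaction adds one double bond and no carbons, and its first product is the one she wants to identify.

The plan is ready. She should induce as intended, harvest at 48 hours, and accept linoleate that matches the standard and is absent from the controls as confirmation.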